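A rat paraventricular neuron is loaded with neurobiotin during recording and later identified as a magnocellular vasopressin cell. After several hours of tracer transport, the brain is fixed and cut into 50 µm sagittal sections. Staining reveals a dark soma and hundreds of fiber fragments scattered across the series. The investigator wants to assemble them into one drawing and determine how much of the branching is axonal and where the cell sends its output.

Tracer enters axons and dendrites alike, so staining supplies no identity. Assigning dendrites by elimination works only if there is exactly one axon. If a cell has n axon-like origins, that shortcut misses the fraction (n − 1)/n. These neurons can have two to four, giving a loss of half to three quarters. Hence every process leaving the soma or proximal dendrites needs its own assessment.

Sectioning leaves short fragments, and dendrites can also be beaded. Identity must therefore come from the whole reassembled course. Main axons pass the fornix and turn toward the median eminence. Other independent processes qualify through long travel at constant width, extensive thin beaded branching or vesicular glutamate transporter 2 staining.

A collateral adds a branch point without adding an origin, while a short beaded dendritic offshoot proves neither identity. It follows that each needs a separate tally, with totals given both including and excluding the uncertain offshoots.

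Labeling can fail within myelinated tracts and resume farther on. One must therefore search along them and in their targets, record bridged gaps as inferred, and treat totals as minimums.

Because few such cells have been described, establish n for this neuron by focusing through each origin.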